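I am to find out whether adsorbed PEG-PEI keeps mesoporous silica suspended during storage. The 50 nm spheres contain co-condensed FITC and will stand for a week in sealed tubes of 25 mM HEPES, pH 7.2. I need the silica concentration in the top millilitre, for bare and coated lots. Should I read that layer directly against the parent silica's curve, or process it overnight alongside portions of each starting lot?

Anyone using fluorescein worries about the solution's pH drifting, but sealed, well-buffered tubes cover that. What bothers me more is that the thing I'm testing is attached to the thing that glows. A reading reflects both how much material is present and how efficiently it gives a signal, and a treatment may change either.

I remember a version of this from gene regulation. Degrading the cofactors CBP and p300 can boost production of an introduced protein, which possibly masks a loss in its chromosome binding. There the unnoticed variable is protein supply, and mine would be light per sphere. With the parent curve, faint spheres would count as absent ones, and I could reject a good stabiliser for apparently making everything sink.

I couldn't have deduced the direction, since positive charge suggests fewer nearby protons and brighter dye. In fact PEG-PEI can make this silica about 5 to 20 times dimmer, perhaps because PEI traps protons. I'll allow for twentyfold and, as the evidence is slim, measure the ratio myself at equal silica concentration and one gain. And I'll take the overnight route, rocking the top layers and dilutions of each well-mixed starting lot in 1 M NaOH, then reading at 490/520 nm with a separate curve for each lot.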